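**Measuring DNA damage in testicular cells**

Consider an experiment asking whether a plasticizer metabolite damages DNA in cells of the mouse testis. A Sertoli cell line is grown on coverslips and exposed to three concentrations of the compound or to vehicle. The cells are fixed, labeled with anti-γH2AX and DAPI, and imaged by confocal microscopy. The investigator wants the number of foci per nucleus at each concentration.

The entire nucleus is the correct scoring region here. Segment it with DAPI, count foci above a fixed threshold, and compare concentrations across independent cultures.

Extra care applies when a preparation contains spermatids, whose developing acrosomes might bind the antibody without routine controls exposing it. Evidence for this is slight and varies between laboratories, so anyone scoring spermatids should co-stain the acrosome and exclude it only if overlap appears. Sertoli cells never form an acrosome, and this culture contains no germ cells. Neither the co-stain nor the exclusion is needed.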